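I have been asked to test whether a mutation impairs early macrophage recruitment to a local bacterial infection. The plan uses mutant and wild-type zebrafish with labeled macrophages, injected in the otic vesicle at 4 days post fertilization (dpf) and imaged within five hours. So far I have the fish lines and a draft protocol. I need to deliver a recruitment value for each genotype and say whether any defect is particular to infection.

My first decision concerns age, because it determines where the responding cells end up. At 3 dpf, I could count inside the vesicle four hours after injection. At 4 dpf, macrophages are less likely to enter and accumulate in the neighboring tissue. Stopping at the wall would leave them out and might make unequal responses look alike. I must either inject a day earlier or measure the surroundings as well. If the schedule stands, I will proceed as follows.

1. I will prepare infected and mock-injected larvae of each genotype and image well beyond the ear.

2. In a wild-type pilot, I will plot macrophage density against distance from the wall. The point where the infected curve meets the mock curve sets the edge of my counting band. No validated width exists, so I will commit to this one before comparing genotypes.

3. I will log vesicle and band counts separately and make their sum the primary outcome. An apparently empty ear will send me to its surroundings before I draw any conclusion.

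4. Within each genotype, I will calculate net recruitment as the mean infected sum minus the mean mock sum. That handles resident and wound-attracted macrophages without throwing away the tissue they occupy.

5. I will film several larvae from roughly one to five hours after injection and reanalyze with narrower and wider bands. The support for this approach is qualitative imaging of Mycobacterium marinum infection, and neither the amount missed nor the reason for reduced entry is known. Another microbe, age, cell type or later endpoint would need a fresh look.

6. If I find a defect, I will compare total macrophage numbers and responses to leukotriene B4. I will also amputate tail fins of uninfected larvae of both genotypes at 3 dpf and count wound macrophages four hours later, since a mutant can respond normally to one stimulus and poorly to another. Any claim of specificity will cover only what I tested.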